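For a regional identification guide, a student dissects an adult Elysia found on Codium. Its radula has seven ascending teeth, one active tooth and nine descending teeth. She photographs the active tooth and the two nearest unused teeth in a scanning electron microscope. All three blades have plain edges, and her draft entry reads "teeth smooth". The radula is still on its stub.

**What might her quick verdict get wrong?** It could miss denticles elsewhere. One radula can carry both states, and an old descending tooth may be denticulate when the active tooth is smooth.

**What should she do?** She should take electron micrographs of every accessible, fully formed tooth in both limbs, tilt before accepting smoothness, and score each position as denticulate, smooth or unscorable.

**What if both states appear?** She should report and illustrate both, and avoid separating species by this character alone. How often such mixtures occur is unknown.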